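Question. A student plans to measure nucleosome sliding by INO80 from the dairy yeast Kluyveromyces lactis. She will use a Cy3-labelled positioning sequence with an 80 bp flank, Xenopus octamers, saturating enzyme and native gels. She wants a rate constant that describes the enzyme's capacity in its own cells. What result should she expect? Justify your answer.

Model answer. The enzyme comes from one lineage, and the protein it works on comes from a distant one. Such a stand-in can support a convincing reaction at an unrepresentative speed, probably because the enzyme spends less time in its activated state.

Here a fungal motor meets frog histones, so she should suspect that her constant will be too low, and that she could wrongly describe the enzyme as sluggish. The precedent is Saccharomyces INO80, which slides yeast nucleosomes about 45-fold faster than Xenopus ones at 10°C. Neither that size nor that direction is guaranteed for Kluyveromyces.

She should treat histone species as a variable and match it to the enzyme. She can assemble a small batch with all four K. lactis histones on identical DNA, and compare both substrates at 40 nM enzyme and 10 nM nucleosomes, cooling the reactions until the rise can be sampled. Saccharomyces INO80 needs its own H2A, H2B and H3 but tolerates Xenopus H4. She may adopt that shortcut only if it agrees with her fully matched batch.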